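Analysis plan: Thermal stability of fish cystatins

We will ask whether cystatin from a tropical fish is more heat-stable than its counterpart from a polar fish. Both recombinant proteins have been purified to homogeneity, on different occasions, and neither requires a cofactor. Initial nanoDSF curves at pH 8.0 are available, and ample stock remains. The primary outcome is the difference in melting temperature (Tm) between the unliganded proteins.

The primary comparison will use Chelex-treated proteins. Either preparation could have captured stray metal that stabilizes its fold, so direct melts could mistake purification history for adaptation. The size of this bias cannot be predicted and will be measured.

Half of each stock will remain untreated. The remainder and the buffer will separately receive 50 mg/mL washed Chelex, equilibrated to pH 8.0, for one hour of gentle mixing. After resin removal, samples will be held in metal-free plastic and their pH and concentration verified. All will be melted in triplicate at equal concentration and ramp rate.

For each species, we will calculate Tm(untreated) − Tm(treated). A difference clearly beyond replicate scatter will be attributed to metal if 1 mM EDTA gives a similar Tm, retreatment causes no further fall, and one equivalent of the suspected metal raises Tm again. If neither resin nor EDTA has an effect, exchangeable metal will be considered unlikely to matter.

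We will report treated tropical Tm minus treated polar Tm, with untreated values alongside, labeled "as purified".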